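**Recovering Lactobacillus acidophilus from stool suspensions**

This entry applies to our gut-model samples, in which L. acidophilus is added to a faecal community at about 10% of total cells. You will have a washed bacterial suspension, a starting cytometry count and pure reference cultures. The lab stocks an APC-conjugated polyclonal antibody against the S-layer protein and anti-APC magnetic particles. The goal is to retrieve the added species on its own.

The usual routine is to label, bind beads and go directly to the column. Its weakness is that bacteria adhering to the target are retained too, even with a specific antibody. Washing leaves them attached, and a strainer or second column is unlikely to help. Step 4 addresses this.

1. Incubate with antibody for 15 minutes at room temperature, then wash at 13,000 × g for 5 minutes to clear unbound antibody.
2. Suspend in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL particles for 15 minutes at 4 °C to make labelled cells magnetic.
3. Wash in separation buffer using the same spin. Remove every trace of supernatant, or serum will inhibit the next step.
4. **Digest in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C.** This can release adhering species, apparently by cutting surface proteins, while the target keeps its fluorescence and is still captured.
5. Pass through a conditioned column in the magnet and wash three times with separation buffer to flush out freed cells. Keep the flow-through to track losses.
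6. Withdraw the column from the magnet and elute with 500 µL buffer to collect the target.
7. Run both fractions on the cytometer. Gate on pure cultures, because the antibody may weakly stain other species.
8. Plate and sequence the eluate, because mixed clumps pass as single positive events.

The procedure is supported for only one strain and antibody, and is untested for rare targets. When either reagent or strain changes, run half a labelled sample without trypsin and inspect surface staining by microscopy. Digestion should reduce unlabelled events in the eluate without lowering recovery. Shorten it if recovery declines.

Omit step 4 if you only want to deplete the target and can spare some neighbours. For proteomics, wash in protein-free buffer and include an identically treated pure culture, since trypsin probably trims surface proteins.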